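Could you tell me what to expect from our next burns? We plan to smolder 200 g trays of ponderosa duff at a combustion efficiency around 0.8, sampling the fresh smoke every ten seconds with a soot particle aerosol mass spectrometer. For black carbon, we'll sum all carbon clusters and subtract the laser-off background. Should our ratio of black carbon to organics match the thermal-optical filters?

Your method assumes that an energetic step reveals material without making any. Such steps often act on more than their target, and the detector can't tell new products from original ones. Sequencing has an example: the enzyme that tags RNA ends possibly also tags copies of its own primer, yielding artifacts that behave like real tags.

Your laser probably chars some of the abundant organics into refractory carbon. Expect a ratio well above the filters', perhaps tenfold, making duff look much sootier than it is. The subtraction won't help, since those ions exist only while the laser is on.

Sum just C₁⁺–C₄⁺, at m/z 12, 24, 36 and 48. In smoldering smoke, C₅⁺ and larger clusters can be about nine tenths of the signal, with C₅⁺ leading. Base your ionization efficiency on the four retained ions and use laser-on organics as the denominator. That ratio should agree reasonably with the filters, but the evidence comes from one instrument, so confirm it on yours.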